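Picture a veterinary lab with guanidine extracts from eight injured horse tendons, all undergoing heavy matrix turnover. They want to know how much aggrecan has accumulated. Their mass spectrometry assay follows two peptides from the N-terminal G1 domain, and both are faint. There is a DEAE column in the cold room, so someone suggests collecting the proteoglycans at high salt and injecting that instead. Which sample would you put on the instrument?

For those two peptides, I would inject the original extract. The high-salt peak collects molecules by their glycosaminoglycan chains. Once a protease cuts G1 away from the chain-bearing region, that G1 can stay in the tendon, yet it comes off your column early.

Won't the cleaner background make up for it? Do the arithmetic. At equal peptide loading, signal changes by roughly f/p, the share of your target recovered divided by the share of all protein recovered. Suppose you keep a fifth of the protein and a tenth of the G1. You have halved your signal.

In aneurysmal aorta, expect only about threefold enrichment of proteoglycans overall, with G1 falling while the C-terminal G3 domain tends to rise. Add the domains together and you may see neither change.

So measure total extractable G1 in the extract, try G3 alongside G1 in the high-salt peak for chain-bearing forms, and report each domain separately. The evidence is limited and comes from aorta, so first run a few tendon samples both ways and immunoblot the early fractions for cleaved G1.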